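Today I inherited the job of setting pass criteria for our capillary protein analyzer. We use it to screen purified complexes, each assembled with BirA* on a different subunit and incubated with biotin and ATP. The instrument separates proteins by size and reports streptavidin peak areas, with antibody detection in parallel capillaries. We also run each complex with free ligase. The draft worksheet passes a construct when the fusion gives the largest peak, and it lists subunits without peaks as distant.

Peaks come from the same labeling chemistry as bands on a membrane. Each area reflects roughly the nearby amount times proximity times how readily that subunit takes biotin. A reluctant acceptor can give a tiny peak while carrying a perfectly active enzyme, so this worksheet could fail a good construct and call the same subunit distant in every other run.

I will pass a fusion if it assembles correctly and labels other subunits above the free-ligase control. The antibody capillaries will tell me whether an unlabeled subunit is actually present. If nothing is labeled, I will check the fusion's integrity, its activity and the reagents.

For every missing peak, I will pull up the run in which that subunit carries the ligase. If it labels the original bait strongly but hardly labels itself, I will enter "neighbor, probably a poor substrate." If it labels itself well, I will examine tag placement and subunit amounts. If both directions are blank, I will enter "unresolved."

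I cannot assume that any of our subunits behaves this way, since the precedent is limited and qualitative. The paired runs will let me check.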